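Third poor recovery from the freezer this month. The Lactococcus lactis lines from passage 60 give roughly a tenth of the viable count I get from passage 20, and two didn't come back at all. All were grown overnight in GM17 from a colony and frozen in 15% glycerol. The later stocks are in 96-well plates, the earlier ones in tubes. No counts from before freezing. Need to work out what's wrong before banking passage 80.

I'd suspect the plates first, since they warm quickly when handled, seal poorly and make glycerol harder to mix. The later lines may also reach lower densities or tolerate overnight acid less well.

1. Freeze a few lines from both passages in both formats, counting before freezing and a week later. Losses only in plates implicate the format, low starting counts implicate the culture, and poor passage 60 survival in both suggests evolved sensitivity.
2. Bank passage 80 in duplicate cryotubes at -80°C, using late exponential cells resuspended in fresh GM17 with 20% glycerol. Keep the lines going until a test vial recovers.
3. Rescue the missing two by putting each whole well into GM17 at 30°C for three days. Failing that, return to their latest viable stocks.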